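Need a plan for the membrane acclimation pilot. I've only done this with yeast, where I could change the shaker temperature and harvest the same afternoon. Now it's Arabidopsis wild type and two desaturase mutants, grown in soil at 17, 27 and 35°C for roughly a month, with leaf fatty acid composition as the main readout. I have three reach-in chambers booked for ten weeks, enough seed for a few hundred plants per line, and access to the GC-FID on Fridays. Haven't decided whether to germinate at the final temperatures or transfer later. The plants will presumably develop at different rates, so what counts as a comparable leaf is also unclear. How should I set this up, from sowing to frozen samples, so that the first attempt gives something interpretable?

Germinate everything at 22°C and transfer at about 14 days, so that establishment doesn't confound the comparison. Keep the 35°C chamber at 80% relative humidity or more, since drier air can stall or kill plants at that temperature, probably through water loss. The threshold is uncertain, so watch for new leaves and take an early harvest as insurance.

- Stratify for three days at 4°C. Raise all plants in one chamber, then reset it at transfer. Allow 20 per line per temperature, with lines randomised within trays.
- Match light at about 120 µmol/m²/s, with 10-hour days to delay bolting. For similar drying power, use about 45% humidity at 17°C and 70% at 27°C. Log temperature and humidity at plant height, adding a humidifier or vented covers if needed.
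- At transfer, sample baseline plants and mark the youngest visible leaf with thread.
- At day 10, harvest that leaf from six plants per group, as earlier samples can miss the slower 18-carbon changes. For the main comparison, around days 25 to 30, use six fresh plants and take the same later-formed leaf position once it is nearly expanded, recording date and leaf count. Dates will differ.
- Harvest at the same hour, freezing 30 to 50 mg per plant in liquid nitrogen within seconds, since wounding activates lipases. Store at −80°C.

Use an early Friday to test methylation on spare leaves with a 17:0 standard, then randomise samples across GC days.

Ten weeks won't fit two full runs unless you raise seedlings elsewhere. If you can, repeat with chambers swapped, dropping to 30 to 32°C if the hot plants stalled despite humid air.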